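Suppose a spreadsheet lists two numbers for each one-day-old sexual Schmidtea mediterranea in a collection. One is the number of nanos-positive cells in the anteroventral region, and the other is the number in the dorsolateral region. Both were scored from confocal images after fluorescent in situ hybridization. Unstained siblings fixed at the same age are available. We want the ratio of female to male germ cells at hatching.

A probe reports every cell expressing its target. The observed count is therefore N = G + S, where G represents germ cells, which also express piwi-1, and S represents probably somatic cells, which do not. Since S reflects real nanos expression, better imaging cannot remove it.

Define f as the fraction of nanos-positive cells expressing piwi-1. Then G = fN, and the raw count is too large by a factor of 1/f.

Anteroventrally, f is roughly 0.4, giving a 2.5-fold excess. Dorsolaterally, it is essentially 1. The error thus survives division:

Female-to-male ratio ≈ 0.4 × N(anteroventral) / N(dorsolateral).

These defaults are thinly supported and apply only to this strain and age, so label the results as estimates. Preferably, stain the siblings for nanos and piwi-1 with DAPI, verify clear neoblast labeling, and count nuclei ringed by both signals in single planes. This gives G directly, along with each region's f and its uncertainty across animals.

Counting klf4l instead yields about 0.56G in the female region. Accepting either klf4l or nanos simply returns N, because klf4l-positive cells already express nanos.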